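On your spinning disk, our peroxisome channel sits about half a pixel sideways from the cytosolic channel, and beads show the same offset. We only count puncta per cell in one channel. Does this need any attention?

No, you can carry on as you are. A half-pixel shift between channels doesn't change how many puncta you detect in one of them. Since the beads show the same shift, it comes from the instrument, typically a small registration difference between filters or cameras, and is quite ordinary.

Even if you draw cell outlines from the cytosolic channel, half a pixel is negligible relative to a cell and would affect only the occasional punctum right on the boundary. Keep counting on the original images, because subpixel correction interpolates the pixels and can slightly change which dim spots pass your threshold.

It would only need attention in two situations:

- If you later measure colocalization or distances between channels, calculate a correction from multicolour beads imaged with the same objective and settings.
- If the offset suddenly grows or changes between sessions, let us know so we can check the alignment.

Save the bead images with your data so that you can register the channels later if you need to.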